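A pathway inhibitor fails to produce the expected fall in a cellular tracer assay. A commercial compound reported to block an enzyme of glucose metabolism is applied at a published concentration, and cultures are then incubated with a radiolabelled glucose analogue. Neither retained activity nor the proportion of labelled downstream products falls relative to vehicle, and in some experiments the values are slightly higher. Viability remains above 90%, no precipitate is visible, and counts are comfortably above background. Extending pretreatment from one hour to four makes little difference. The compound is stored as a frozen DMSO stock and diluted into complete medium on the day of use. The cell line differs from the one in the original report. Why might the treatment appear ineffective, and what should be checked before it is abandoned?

The likeliest explanation is that the assay does not report the step being inhibited. Retention of an analogue such as FDG mainly reflects transport and hexokinase, so a downstream block may leave it unchanged, or raise it through compensatory uptake. Pooled downstream products can also conceal a block, because metabolites before it accumulate while those after it fall. Resolving individual peaks at an early labelling time helps. If the target is G6PD, however, DHEA and G6PDi-1 can raise even FDG's oxidised products, possibly because their effect depends on the substrate. This may not hold in every line, so check yours against separate knockdowns of G6PD and its ER counterpart, H6PD.

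Next comes inadequate inhibition in this cell line, through serum binding, efflux or greater enzyme reserve. A series from roughly 0.1 to 10 times the published concentration, in complete and low-serum medium with matched DMSO and viability checks, would test that. The compound may also have degraded, or may not inhibit its reported target.

The quickest discriminator is a direct enzyme assay in lysate, comparing old stock, freshly dissolved powder and an established inhibitor. For G6PD, test glucose-6-phosphate and FDG-6-phosphate separately, judging the stock on the former. If only fresh material works, replace the stock. If only the established inhibitor works, change compound. If all work, measure the enzyme's endogenous substrate or product in treated cells: a shift implicates the tracer readout, while no shift suggests poor exposure or spare capacity. Lysates of pretreated cells can mislead because reversible inhibitors are diluted away.

If tolerated doses never engage the target, move to an unrelated inhibitor or a knockout.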